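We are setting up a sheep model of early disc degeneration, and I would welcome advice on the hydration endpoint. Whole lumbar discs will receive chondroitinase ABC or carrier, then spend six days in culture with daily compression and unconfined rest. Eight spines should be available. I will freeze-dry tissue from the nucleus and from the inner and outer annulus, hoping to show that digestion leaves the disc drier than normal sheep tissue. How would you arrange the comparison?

The customary test is enzyme against carrier, but it cannot tell you which group moved. In cultured bovine tail discs, the control outer annulus can gain water, so papain-treated tissue seems dehydrated despite staying near its fresh value. Findings vary from lab to lab, and your species and enzyme differ, so take this as a reason to check your controls.

First compare fresh and carrier-cultured outer annulus from about five sheep, and use the difference and its spread to judge whether eight spines will do. In the main experiment, randomize each spine's discs among enzyme, carrier and a day 0 group sampled without injection or loading. Wash them alike, and harvest the cultured discs after the same rest period. Weigh about 50 mg per region immediately, freeze-dry to constant mass, and calculate water (%) = 100 × (wet − dry)/wet.

Compare all three groups region by region, accounting for sheep and adjusting the intervals for multiple comparisons. Report both references, and write "drier than normal" only where digested tissue falls below day 0.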